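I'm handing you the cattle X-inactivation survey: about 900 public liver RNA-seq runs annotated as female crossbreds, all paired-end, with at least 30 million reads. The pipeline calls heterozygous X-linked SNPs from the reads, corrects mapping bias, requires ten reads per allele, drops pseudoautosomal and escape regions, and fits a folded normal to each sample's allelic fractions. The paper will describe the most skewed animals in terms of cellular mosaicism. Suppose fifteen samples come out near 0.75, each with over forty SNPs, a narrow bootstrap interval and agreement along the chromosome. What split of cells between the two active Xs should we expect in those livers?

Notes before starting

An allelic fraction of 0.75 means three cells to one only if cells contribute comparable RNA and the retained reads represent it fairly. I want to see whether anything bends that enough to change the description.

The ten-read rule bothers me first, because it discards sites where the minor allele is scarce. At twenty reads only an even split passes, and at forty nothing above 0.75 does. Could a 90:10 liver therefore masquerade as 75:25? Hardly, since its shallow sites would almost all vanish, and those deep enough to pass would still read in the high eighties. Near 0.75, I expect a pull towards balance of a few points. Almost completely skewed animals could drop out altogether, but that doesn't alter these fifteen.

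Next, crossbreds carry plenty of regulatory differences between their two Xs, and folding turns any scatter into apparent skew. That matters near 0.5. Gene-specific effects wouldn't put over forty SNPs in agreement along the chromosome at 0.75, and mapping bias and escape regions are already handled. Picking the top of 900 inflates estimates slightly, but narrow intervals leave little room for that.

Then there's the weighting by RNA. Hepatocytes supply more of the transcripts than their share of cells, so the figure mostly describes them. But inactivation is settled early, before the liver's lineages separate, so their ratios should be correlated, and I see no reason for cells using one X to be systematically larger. But do I know that the imbalance is confined to the X? Reading it as mosaicism depends on that, and only the X has been measured. These are public runs with genotypes inferred from the reads. If one combined two animals equally, a site heterozygous in just one would sit at 0.75 without any skew. Forty SNPs, a tight interval and agreement along the chromosome could all follow from that.

Argument can't tell me how real the danger is, or where to draw a line. Those points are experimental findings, and the evidence for them is still thin: balanced autosomes usually fit between 0.50 and 0.60, while a few samples run higher across chromosomes despite bias filtering. Mixing is a plausible cause, though unconfirmed.

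So each of the fifteen needs its own control before I give a split. I'll put the two autosomes nearest the X in size through the unchanged pipeline and reject the sample if either gives 0.60 or more. Where both are balanced, I'll write it up as roughly 75:25 with no parental direction. Elsewhere the X value can't be read as a cell fraction.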